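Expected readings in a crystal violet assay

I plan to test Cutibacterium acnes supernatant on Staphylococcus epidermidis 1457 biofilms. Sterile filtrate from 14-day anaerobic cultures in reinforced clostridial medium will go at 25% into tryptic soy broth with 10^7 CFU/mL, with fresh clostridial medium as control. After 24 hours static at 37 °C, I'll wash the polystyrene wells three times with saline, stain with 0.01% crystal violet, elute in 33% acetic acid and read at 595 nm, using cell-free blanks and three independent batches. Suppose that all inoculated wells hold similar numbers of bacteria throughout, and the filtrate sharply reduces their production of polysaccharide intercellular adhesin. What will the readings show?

Crystal violet stains the cells and matrix left on the plastic after washing. Strain 1457 relies heavily on polysaccharide intercellular adhesin to hold its cells together in a thick biofilm. With much less adhesin, more bacteria remain suspended or loosely attached and are removed by the three saline washes, leaving less material to bind dye.

Spent medium could also weaken staining by slowing growth, but that would require fewer bacteria in the treated wells, and here the numbers are similar throughout. The difference lies in how many stay attached. Both sets of wells also receive 25% clostridial medium, and the blanks account for dye retained without cells.

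Control wells should therefore show a strong violet film and a high A595 after elution. Filtrate-treated wells should be visibly paler, with a markedly lower blank-corrected A595 across the three batches, though probably still above the blanks because some cells adhere directly to polystyrene. The readings will show reduced biofilm formation despite similar bacterial growth.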